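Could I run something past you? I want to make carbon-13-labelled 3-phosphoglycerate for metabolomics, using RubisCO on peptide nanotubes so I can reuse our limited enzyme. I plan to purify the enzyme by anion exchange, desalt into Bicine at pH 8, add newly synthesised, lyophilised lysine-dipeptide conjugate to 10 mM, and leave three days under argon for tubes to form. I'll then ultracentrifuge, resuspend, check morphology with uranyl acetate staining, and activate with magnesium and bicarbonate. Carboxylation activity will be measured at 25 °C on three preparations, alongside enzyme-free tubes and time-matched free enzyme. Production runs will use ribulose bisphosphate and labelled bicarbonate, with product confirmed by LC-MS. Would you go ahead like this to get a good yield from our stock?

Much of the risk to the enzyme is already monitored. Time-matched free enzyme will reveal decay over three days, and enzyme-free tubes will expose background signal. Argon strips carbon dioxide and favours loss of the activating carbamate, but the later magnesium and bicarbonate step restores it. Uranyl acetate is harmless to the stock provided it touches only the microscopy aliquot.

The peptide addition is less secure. What form is the peptide in when the enzyme meets it? Fresh conjugate will be largely unassembled, so RubisCO faces millimolar cationic monomer. Principles alone cannot say whether that is harmful, but the few measurements available indicate that monomers can strongly inhibit RubisCO, whereas isolated tubes barely affect it.

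Co-assembly can suit an enzyme that tolerates the monomer, and it sometimes works better with old powder in which tubes have already formed. Newly made material with RubisCO has neither advantage, so much of the stock's activity is at risk. Entrapment is also unnecessary, because the enzyme can bind finished cationic tubes at pH 8.

Make the tubes first, at 10 mM for three days, then pellet at about 400,000 g for an hour and replace the supernatant with fresh buffer. Load up to 1 mg/mL enzyme onto about 0.8 mg/mL tubes for 16 to 20 hours at 4 °C. Since not every cationic scaffold works, confirm pellet activity on one aliquot before loading the rest.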